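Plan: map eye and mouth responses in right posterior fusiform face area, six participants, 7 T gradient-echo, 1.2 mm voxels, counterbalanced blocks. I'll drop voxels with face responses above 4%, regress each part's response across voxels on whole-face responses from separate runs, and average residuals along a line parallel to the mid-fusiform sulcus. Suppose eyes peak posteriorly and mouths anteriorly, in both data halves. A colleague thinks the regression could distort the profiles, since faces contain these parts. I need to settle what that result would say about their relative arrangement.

I first ask what the whole-face reference contains besides vascular gain. It includes responses to eyes and mouths, so the colleague has a point. If the face response were exactly their sum, the two residuals would have to sum to zero. An eye excess posteriorly would then produce a mouth deficit there, and a mirror-image profile elsewhere. Both data halves would reproduce this, so the two peaks are not independent evidence for two patches.

Could that coupling invent the ordering, though? If eyes and mouths had the same spatial profile, differing only in amplitude, each regression would remove the same shape and leave either nothing or proportional residuals. Opposite trends require the balance between the parts to vary with position.

Would gain really cancel? The 4% cutoff leaves some venous weighting, and noise in the face estimates causes undercorrection. But the same vessels scale both parts, so the leftover gain should push both profiles in the same direction. To produce opposite peaks, it would need to act quite differently on the two parts, which seems unlikely. Separate runs also avoid shared measurement noise.

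I would therefore read the result as a real relative arrangement, with posterior cortex weighted more toward eyes and anterior cortex more toward mouths, for these stimuli. I would report it as one eye-versus-mouth gradient and show the unregressed profiles alongside it. The regression can exaggerate the symmetry and shift the exact peaks, but it is unlikely to have created their order.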